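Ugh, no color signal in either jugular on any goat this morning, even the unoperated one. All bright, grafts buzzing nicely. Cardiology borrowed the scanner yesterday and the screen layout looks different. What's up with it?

It's almost certainly still on a cardiac preset. Cardiac color settings use a high velocity scale and wall filter, which hide slow venous flow. With bright goats, buzzing grafts and the same result in your unoperated animal, there's no reason to suspect the veins.

Select the linear probe and reload your usual preset, or the factory venous one. If you need to set it manually, start with a color scale of 10 to 15 cm/s, a low wall filter and a depth of 3 to 4 cm. Raise color gain until speckle appears, then back off slightly. Scan lengthwise with the box steered, plenty of gel and barely any pressure, since the jugular flattens easily. You'll need a much higher scale near the grafts.

Try the unoperated goat first, briefly holding off the vein low in the neck and releasing it to produce a surge. If the carotid fills but the jugular doesn't, it's still settings, angle or pressure. If neither fills, try your own carotid, then reseat or swap the probe and restart. Call biomedical engineering if color and pulsed Doppler both remain blank. Meanwhile, grayscale compression will check for clot.

Once it's working, save a named goat preset and repeat this morning's scans so they aren't recorded as occlusions.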